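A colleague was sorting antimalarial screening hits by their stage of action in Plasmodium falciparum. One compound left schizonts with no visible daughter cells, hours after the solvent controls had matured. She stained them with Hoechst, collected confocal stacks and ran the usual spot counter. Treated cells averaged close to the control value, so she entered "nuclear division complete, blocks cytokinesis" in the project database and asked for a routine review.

No daughters formed, so the final nuclear division, which accompanies their formation, remains in doubt. The software counts separated chromosome sets even when they share an envelope, and could overstate nuclei roughly twofold.

She should relabel her output "Hoechst foci" and count nuclear bodies on matched Giemsa smears, comparing treated cells with controls within each stain. A shortfall seen only by Giemsa would fit failed division, provided both stains agree in segmented controls. Experience with this comparison is scant, and Giemsa can undercount tightly packed nuclei. The entry should give both counts and await envelope imaging.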